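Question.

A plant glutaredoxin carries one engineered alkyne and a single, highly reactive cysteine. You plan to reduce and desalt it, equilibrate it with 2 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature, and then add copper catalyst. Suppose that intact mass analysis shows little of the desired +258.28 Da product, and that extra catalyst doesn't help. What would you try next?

Model answer. The plan assumes that a reagent will find just one partner in a molecule offering two. When a second site is susceptible, material is diverted into related forms and the intended one reads low. Crystallographers meet this when a kinase, supplied to phosphorylate a peptide, probably modifies its linker too, and the linker is then mistaken for the peptide.

The second site here is the cysteine. Protein altered there would miss the expected mass even after a successful click, so the catalyst could be blamed unfairly.

With a reactive peroxiredoxin thiol, millimolar azidocoumarin can react within an hour at room temperature, without copper or alkyne. It gives a sulfenamide at +230.27 Da (azide minus N₂), and a sulfur-loss species appears at −32.06 Da. For a glutaredoxin this is only a suspicion. I would therefore analyze the mixture just before adding copper, looking for both shifts against vehicle-only and thiol-blocked protein. I would also search the final spectrum near +488.5 and +226.2 Da, where clicked protein bearing either change would lie. If these appear, I would block the cysteine before adding azide, which should yield one main clicked product.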